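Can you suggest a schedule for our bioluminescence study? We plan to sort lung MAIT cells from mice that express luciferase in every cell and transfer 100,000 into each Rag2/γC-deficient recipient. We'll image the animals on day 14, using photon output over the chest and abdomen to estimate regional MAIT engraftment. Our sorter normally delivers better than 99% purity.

Inject 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally two and six days after transfer, then stop. Otherwise conventional T cells, which also glow, will make up nearly a tenth of your graft despite that sort. Treatment takes them below detection with little effect on eventual MAIT frequency, and the settled graft includes CD4+ and CD8+ MAIT cells alongside double-negatives. First compare treated and untreated recipients by day-14 flow cytometry for purity and absolute subset counts. If these are satisfactory, image treated mice and attribute the signal to the three subsets together.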